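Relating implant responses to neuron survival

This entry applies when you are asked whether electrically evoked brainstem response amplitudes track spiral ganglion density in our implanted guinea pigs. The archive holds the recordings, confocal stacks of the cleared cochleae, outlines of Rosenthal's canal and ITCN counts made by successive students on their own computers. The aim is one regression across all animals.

1. Establish which ITCN each student used. The UC Santa Barbara version has a threshold field, whereas the ImageJ website version reportedly lacks one, runs at 0.0 and overcounts by around 60%. Mixing them can create or conceal a correlation.
2. Recount affected ears with the Santa Barbara version at 0.1, because this approximates manual counting. Use about five mid-modiolar sections per region, omitting those where electrode shadow hides cells.
3. Where recounting is impossible, multiply whole-cochlea values obtained at 0.0 by 0.63. Leave values obtained at 0.1 alone, since scaling them would understate survival.
4. Obtain blind hand counts of some identical outlines from every turn, and divide the manual total by the automated total. Prefer this factor, because 0.63 rests on little evidence and is unreliable for individual sections. Regional regressions need a factor for each turn.
5. Compute density as 10,000 × count / area in µm², and then fit the regression. Record each ear's software source, threshold and correction so that others can judge comparability.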